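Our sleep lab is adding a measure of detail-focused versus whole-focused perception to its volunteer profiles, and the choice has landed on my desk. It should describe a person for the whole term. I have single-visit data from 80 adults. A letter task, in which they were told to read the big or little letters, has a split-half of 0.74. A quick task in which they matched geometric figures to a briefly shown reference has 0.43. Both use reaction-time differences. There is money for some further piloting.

The letters look better, but I need scores that survive between visits. Approximately, retest r = stability × √(reliability₁ × reliability₂). Each visit's reliability is 2h/(1+h), with h its split-half, and stability is the correlation between error-free scores across visits.

Stability is what should decide this. When people are told which level to read, it is only around 0.3-0.5, probably because temporary states color the entire visit. More trials would not repair that. Undirected matching appears far more stable.

Nor should 0.43 put me off. It corrects to 0.60, but from a short task and 80 people that could plausibly mean anything from about 0.4 to 0.75.

Here is my plan.

1. I will make matching the provisional choice, forecasting retest of 0.6-0.7 against 0.3-0.4 for letters.
2. I will mix about 32 free-choice trials with 32 that have one correct match. Preference will be the mean of choices coded +1 for global and −1 for local. Single-match bias will be median correct local time minus median correct global time. I will skip accuracy differences and free-choice times, which repeat poorly at this length.
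3. For letters, I will inspect every level-by-congruence cell. Accuracy below 0.6 may expose someone reading the wrong level.
4. I will run two visits a week apart, bootstrap participants for split-half and retest intervals, and divide retest by √(reliability₁ × reliability₂) to estimate stability. Strong halves with weak retest would suggest state effects. Retest at or above a weak split-half would tell me to add trials before dropping the score.
5. Using the first visit, I will correlate the scores. Matching time should track preference strongly but letter bias hardly at all, so I cannot swap the tasks.

The matching reaction-time forecast has only narrow support, and nobody knows whether attention, memory or stimuli cause the contrast. Our own retest gets the final say.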